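FTMap is meant to find drug-binding pockets by counting clusters of simulated probes. Its cutoff, taken from soluble proteins, rejects many real regulatory pockets in membrane receptors, probably because competing sites draw probes away and neighboring spots split the remainder.

Counting visible organoids is meant to find mammary progenitors. Those that make small clones leave wells looking empty, and are found only by replating the contents into a second assay. In both jobs, a test suited to conspicuous positives dismisses modest ones.

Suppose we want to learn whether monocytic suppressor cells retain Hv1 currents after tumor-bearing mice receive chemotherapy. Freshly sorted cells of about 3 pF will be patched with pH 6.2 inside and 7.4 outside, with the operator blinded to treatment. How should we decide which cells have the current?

The customary demands for sizable current and near-Nernstian reversal correspond to the probe cutoff and the visible organoid. These cells correspond to the overlooked pockets and clones. Many would probably fail, and a mere reduction after treatment could look like disappearance.

Their currents often fall below 100 pA, too small for reliable tails, and repeated long steps seem to harm them. Instead, ramp from −60 to +150 mV over two seconds. Subtract each sweep's linear leak, fitted from −60 to −30 mV, and read near +145 mV. Identify Hv1 by a reversible threshold rise of roughly 40 mV per unit of bath acidification, followed by about 75% inhibition with 200 µM ClGBI.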